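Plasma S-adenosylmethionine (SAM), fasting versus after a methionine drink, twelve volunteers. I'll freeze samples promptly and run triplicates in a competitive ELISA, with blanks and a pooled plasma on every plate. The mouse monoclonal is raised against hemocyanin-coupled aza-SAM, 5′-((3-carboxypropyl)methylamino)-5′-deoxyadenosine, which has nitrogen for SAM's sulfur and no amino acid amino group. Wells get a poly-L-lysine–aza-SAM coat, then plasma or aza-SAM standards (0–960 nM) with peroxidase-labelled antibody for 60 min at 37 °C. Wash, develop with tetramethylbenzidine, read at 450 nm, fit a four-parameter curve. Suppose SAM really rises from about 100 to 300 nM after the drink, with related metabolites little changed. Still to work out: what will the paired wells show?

If this failed with good blanks, standards and pooled plasma, I would first suspect that the antibody binds aza-SAM but barely sees SAM, since immunogen, coat and calibrator all use the analogue. However, the tertiary amine should be largely protonated at assay pH, mimicking SAM's positively charged, methyl-bearing sulfonium, and the adenosine is unchanged. The missing amino group lies beside the carboxyl used for coupling, where the antibody is least likely to make decisive contacts. SAM would have to bind far more weakly, roughly tens of times, for this rise to disappear. A difference of a few fold seems more plausible, and that would bias the concentrations while preserving the direction.

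I also wonder about SAM decomposing in the wells, which stable standards would not reveal. Near neutral pH at 37 °C, though, its lifetime is many hours. One hour should cost a small fraction, similar in both samples, and prompt freezing limits earlier losses. That cannot erase a threefold difference.

So I expect the post-drink wells to be paler, with lower absorbance at 450 nm than their fasting partners. More plasma SAM occupies more labelled antibody, leaving less on the coat after washing. Both levels lie within the standard range, and the fitted values should show a clear rise, roughly threefold, although absorbance itself will not fall threefold. I would treat the values as aza-SAM equivalents until a spike of authentic SAM into plasma establishes the conversion.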